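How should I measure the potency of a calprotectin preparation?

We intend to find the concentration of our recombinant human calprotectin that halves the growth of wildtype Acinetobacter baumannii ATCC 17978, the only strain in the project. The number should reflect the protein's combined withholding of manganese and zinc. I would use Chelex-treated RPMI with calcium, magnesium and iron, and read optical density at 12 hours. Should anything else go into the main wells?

No, that medium suits your question. An extra supplement matters when you compare this strain with its zinc-uptake mutant ΔznuB. With manganese and zinc both low in Chelex-treated RPMI, the two grow poorly and the mutant's added sensitivity is obscured, so that comparison is run with 25 µM manganese and no added zinc. Since labs' results disagree, it also needs a check that manganese creates a gap that zinc removes.

You have a single strain, so there is no difference between strains to obscure. You also want the effect of withholding both metals, and supplying manganese throughout would change the quantity you are measuring.

Titrate calprotectin from 0 to 400 µg/mL. Expect modest growth in this medium, and confirm from the raw curves that the untreated wells rise clearly above the blank. Divide each blank-corrected 12-hour reading by the untreated value, and find the concentration giving 0.5. Put manganese and zinc add-backs in separate control wells, and keep both metals scarce in the main titration.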